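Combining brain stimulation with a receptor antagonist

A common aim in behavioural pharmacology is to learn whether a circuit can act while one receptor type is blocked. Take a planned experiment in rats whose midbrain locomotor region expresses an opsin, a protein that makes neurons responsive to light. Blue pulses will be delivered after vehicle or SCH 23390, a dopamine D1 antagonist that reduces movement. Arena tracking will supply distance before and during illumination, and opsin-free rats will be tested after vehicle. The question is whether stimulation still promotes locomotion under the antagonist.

A light control must share the drug state of the animals it is compared with. In mice, the D2 antagonist raclopride at 1 mg/kg brings out a rise in open-field locomotion during pulsed green illumination of the ventral hippocampus that needs no opsin. Undrugged opsin-free mice lack this rise. Its reach across species, drugs and sites remains uncertain, but a counterpart in these rats would pass for resistance to blockade.

Begin with two counterbalanced antagonist sessions in tethered opsin-free rats, one illuminated and one not, comparing identical minutes. A more positive change with illumination implicates light, and the first remedy to try is shielding the fibre connections, followed by retesting. Similar rises indicate drift, which calls for varied light onsets and time-matched comparisons.

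Whatever the outcome, give both groups antagonist and vehicle in balanced order, with adequate washout and matched light power, timing and history. Compute light-on minus baseline distance per minute, because ratios exaggerate changes from a depressed baseline. Keep the treatments separate, and subtract the control mean from the opsin mean within each. Accept persistence only when the confidence interval under the antagonist lies entirely above zero.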